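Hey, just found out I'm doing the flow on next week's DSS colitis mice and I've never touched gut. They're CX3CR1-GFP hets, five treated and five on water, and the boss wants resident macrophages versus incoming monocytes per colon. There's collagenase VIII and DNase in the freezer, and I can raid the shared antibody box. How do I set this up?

I'd make a lamina propria digest and gate the Ly6C versus MHCII "waterfall", with counting beads for numbers per colon. Practice on a spare mouse this week, because collagenase VIII lots vary and overdigestion kills cells.

Measure each colon, remove the fat, open it lengthwise, rinse well and cut it into 5 mm pieces. If histology takes some, weigh the whole colon and your portion so you can scale up. Shake twice for 15 minutes at 37°C in calcium- and magnesium-free HBSS with 2 mM EDTA, discarding the shed epithelium. Rinse out the EDTA, which inhibits collagenase. Digest in 10 ml of warm RPMI with 10% FCS, about 1 mg/ml collagenase VIII and 50 µg/ml DNase, shaking at 37°C for 20 to 40 minutes. Stop with cold buffer once the pieces have mostly dispersed, checking DSS samples early, then filter. Skip Percoll, which loses cells.

Use Fc block and a viability dye, then stain for CD45, CD11b, CD64, Ly6C, MHCII, Ly6G and Siglec-F. The last two can share a dump channel, and FITC must stay free for GFP. F4/80 can substitute for CD64, provided you exclude eosinophils.

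Gate live, single, CD45-positive, CD11b-positive, dump-negative cells, and exclude dendritic cells, which are MHCII-positive but lack CD64 and Ly6C. Incoming monocytes are Ly6C-high, MHCII-negative and GFP-intermediate, and transitional cells carry both Ly6C and MHCII. Resident macrophages are Ly6C-negative, MHCII-positive, CD64-positive and GFP-high. Report GFP-intermediate macrophages separately, since they expand in colitis, and keep the CD64 gate generous because monocytes are dimmer. Set the GFP-high boundary on the water controls, and bring GFP-only cells for compensation, plus wild-type colon for autofluorescence if available.

Ten colons make a long day, so recruit a helper and process two batches, each containing both groups. Add beads to a known fraction of each digest and report absolute counts, because the influx lowers resident percentages even when their numbers hold steady.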